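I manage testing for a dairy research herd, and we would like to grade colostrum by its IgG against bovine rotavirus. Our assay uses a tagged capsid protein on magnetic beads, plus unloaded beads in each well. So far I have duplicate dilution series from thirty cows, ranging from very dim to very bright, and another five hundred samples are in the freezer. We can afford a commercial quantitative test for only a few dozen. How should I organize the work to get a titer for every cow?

Use those thirty cows to find out whether one dilution will do.

First, superimpose their curves without converting to percent of maximum. Polyclonal samples can top out at vastly different signals. If yours do, a midpoint titer will throw away that difference and overgrade dim colostrum, whereas the apparently saturated wells may grade it well. If they all reach one height, EC50 is fine.

Next, find a dilution where signals are close to each cow's maximum and duplicates agree. Score it as log(loaded-bead signal / unloaded-bead signal). For plasma, 1/100 is a sensible start, but colostrum may need more dilution, particularly if bright samples bunch at one ceiling. Also calculate each background-subtracted curve's area over a fixed log-dilution interval.

Then spend your commercial tests on these thirty, because experience with plasma may not transfer to colostrum. Compare the single-well score, area and EC50 with those results by Spearman correlation, and look for compression among the brightest samples.

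If the single well agrees as closely as the area does, run the freezer samples that way, titrating a positive pool on each plate. Report the grades as semiquantitative.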